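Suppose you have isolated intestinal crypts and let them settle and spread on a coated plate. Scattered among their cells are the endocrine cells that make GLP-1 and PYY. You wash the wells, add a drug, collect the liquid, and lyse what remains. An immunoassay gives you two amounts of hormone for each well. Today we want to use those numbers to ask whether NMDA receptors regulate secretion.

Your lysate contains only the cells that stayed on the plate. Secretion is 100 times supernatant divided by supernatant plus lysate, so losing half the lysate makes a true 5% read as roughly 9.5%.

Now, the textbook way to unblock NMDA receptors is to remove magnesium. But established crypts can then let go rapidly, even in calcium, probably because their integrins need magnesium. GLUTag cells tolerate its absence, which tells you nothing about crypts.

So first, wash with magnesium, and stimulate with it by default. Your saline, in millimolar, is 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4. Supplement it with 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

Second, rehearse the entire assay at 1.2, 0.6, 0.3 and 0.1 mM before cutting back. Count the same fields before and after, and measure LDH, resting secretion and the forskolin/IBMX response. Go only as low as still performs like 1.2. Our evidence is a single laboratory's unquantified observation, and the workarounds remain unvalidated.

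Third, estimate the unblocked fraction, borrowing from neurons: 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in millimolar and millivolts. At −60 mV, that is about 7% at 1.2 and 22% at 0.3. Silence therefore doesn't prove absence.

Fourth, if you can't go lower, depolarize modestly with KCl, with matched controls because KCl stimulates secretion too. Or choose a tolerant line with confirmed subunits and hormone. GLUTag serves for GLP-1, but poorly for PYY.

Fifth, test antagonists by themselves and with agonist plus glycine, trying both 10 and 300 µM glycine. Release may move either way, and GluN1 knockdown helps establish specificity.

Finally, look at attachment every time and spin your supernatants. If secretion rises while cells or total hormone disappear, don't trust it.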